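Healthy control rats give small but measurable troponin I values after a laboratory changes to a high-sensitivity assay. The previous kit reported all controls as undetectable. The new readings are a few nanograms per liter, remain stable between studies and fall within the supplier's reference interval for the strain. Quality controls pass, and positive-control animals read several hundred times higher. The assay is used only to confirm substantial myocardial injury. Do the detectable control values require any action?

No corrective action is needed. Healthy rats have a few nanograms per liter of circulating troponin I, which the previous kit was not sensitive enough to detect. Stable values within the reference interval, passing quality controls and a several hundredfold positive-control response show that the assay suits your purpose.

Report the measured values and compare treated animals with concurrent controls. Note the assay change in your records, keep historical data from the two kits separate, and update any criterion that still treats "detectable" as meaning injury.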